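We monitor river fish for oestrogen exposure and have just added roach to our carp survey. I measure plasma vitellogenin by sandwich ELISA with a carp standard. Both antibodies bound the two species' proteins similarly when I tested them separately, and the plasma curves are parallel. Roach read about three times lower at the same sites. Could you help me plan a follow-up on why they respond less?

Start by confirming that they have less vitellogenin. Your detector sees protein already gripped by the capture antibody, which may alter its binding site differently in each species. Separate binding tests and parallel curves can both miss a severalfold error, and its direction is unpredictable.

Isolate vitellogenin from each species and quantify it without antibodies, for instance by amino acid analysis. Prepare both standards in vitellogenin-free plasma, run them side by side, and read roach against roach and carp against carp. Pursue the physiology only if the gap survives.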